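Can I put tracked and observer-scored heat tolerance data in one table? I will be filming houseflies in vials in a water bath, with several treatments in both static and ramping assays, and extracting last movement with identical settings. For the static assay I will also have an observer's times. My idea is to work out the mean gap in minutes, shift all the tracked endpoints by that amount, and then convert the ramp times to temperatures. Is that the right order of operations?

That shift would move your CTmax values the wrong way. In this kind of setup, tracked last movement is early in the static assay, so you would be adding minutes. But with identical noise settings, tracked CTmax already exceeds the observer's. You would enlarge that error by the ramp rate multiplied by the minutes added.

Nobody has pinned down why the sign flips, or whether it does so with other trackers and arenas. You can find out what your own system does from footage you will already have.

Have the observer score some recordings from each treatment on the ramp as well as in the static assay. Compute tracked minus observed values, keeping the assays apart. In each, test whether the methods differ and whether that difference depends on treatment. Rewatch any ramp endpoint that sits well beyond the collapse of activity.

Let those results decide what goes in the table. Where the methods agree, enter tracked values. Where they differ evenly, label the values as tracked, give the offset, and compare treatments inside that assay alone. Where they differ unevenly, enter manual scores.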